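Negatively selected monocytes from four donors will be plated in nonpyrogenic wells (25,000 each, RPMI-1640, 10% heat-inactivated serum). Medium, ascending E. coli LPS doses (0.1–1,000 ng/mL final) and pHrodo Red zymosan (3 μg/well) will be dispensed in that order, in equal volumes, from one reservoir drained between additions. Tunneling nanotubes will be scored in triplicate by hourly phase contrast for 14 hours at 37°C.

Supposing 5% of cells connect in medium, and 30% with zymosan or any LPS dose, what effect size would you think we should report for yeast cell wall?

No effect size for yeast cell wall should be reported from this design. The arithmetic gives an increase of 25 percentage points, or sixfold, but the zymosan wells will probably contain enough LPS to produce that entire response.

The cause is the dispensing order. Zymosan enters the reservoir immediately after the highest LPS dose, and draining leaves a film and droplets behind. Because the additions are of equal volume, a rough carryover of 0.1–1% would put 1–10 ng/mL LPS in the zymosan wells. Your lowest dose, 0.1 ng/mL, already gives the full 30% response. Reaching it takes only one part in 10,000, or 0.1 μL left in a 1 mL fill.

Zymosan may well induce nanotubes by itself, since it activates monocytes through Dectin-1 and TLR2, and two real stimuli could reach the same ceiling. However, inactive zymosan carrying that much LPS would also give 30%. Triplicates and four donors cannot separate these possibilities because they all share the dispensing sequence. The medium control cannot reveal the carryover because it goes in first, and nonpyrogenic wells offer no protection against endotoxin added afterwards. The LPS result itself stands, since carryover in an ascending series barely changes each dose.

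Use a fresh reservoir and tips for zymosan, and prepare it before handling concentrated LPS. Include zymosan with and without polymyxin B or a TLR4 inhibitor, alongside a low LPS dose to confirm that the block works. If the plate has already been run, repeating the sequence with plain medium in place of zymosan would show whether carryover alone is sufficient, although a clean zymosan run would still be needed.

From that run, report the zymosan-minus-medium difference for each donor, with the mean and confidence interval based on four donors.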